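**Study guide: indirect signals**

An experimental condition can change how a signal arises while leaving the thing of interest unchanged.

Some antibiotic tests detect death with a dye that enters leaky bacteria and prevents DNA amplification. With a dye enhancer present, resistant E. coli exposed to ampicillin can register as dead, possibly because stressed walls admit dye into living cells.

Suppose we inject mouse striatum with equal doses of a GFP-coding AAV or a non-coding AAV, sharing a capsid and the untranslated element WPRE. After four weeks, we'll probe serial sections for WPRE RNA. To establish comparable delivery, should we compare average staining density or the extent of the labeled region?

Here too, the groups differ in something that lies between the event and its detection.

| Part | Bacteria | Brain |
|---|---|---|
| Wanted | Survival | Delivery |
| Intervening step | Dye entry | RNA accumulation |
| Suspected disturbance | Wall stress | Retention or decay of non-coding RNA |
| False verdict | Killed | Underdosed |

In rat substantia nigra, null vectors give weak puncta while coding vectors fill cells, even when the null dose is higher. Suspect this in mice, and check pilot sections at high magnification with a nuclear counterstain.

Choose extent. Unlike the enhancer, the troublesome feature cannot be omitted, because it defines the control. Set detection to catch isolated puncta, outline the territory containing labeled cells, and divide its area within the striatum by total striatal area. Support any claim of equal amounts with tissue vector DNA.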